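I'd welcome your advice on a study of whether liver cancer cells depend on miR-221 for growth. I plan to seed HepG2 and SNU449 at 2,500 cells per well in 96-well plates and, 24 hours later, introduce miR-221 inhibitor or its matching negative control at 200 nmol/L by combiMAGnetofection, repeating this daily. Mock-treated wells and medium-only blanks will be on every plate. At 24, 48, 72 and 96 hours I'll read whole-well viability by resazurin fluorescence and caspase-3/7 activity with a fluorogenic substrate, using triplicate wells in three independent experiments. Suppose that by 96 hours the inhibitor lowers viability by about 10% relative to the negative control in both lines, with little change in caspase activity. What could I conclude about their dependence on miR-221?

A whole-well signal averages over all cells, so the first consideration is whether poor delivery could disguise a strong dependence. If inhibition halved the yield of affected cells, a 10% overall fall would require that only about a fifth received an effective dose. Small oligonucleotides enter cells much more readily than plasmids, and here delivery is magnetically assisted, at a high concentration and repeated daily. Most cells should be reached, and similarly severe failure in both lines is unlikely. Extensive apoptosis in a transfected minority should also raise caspase activity at one of the four readings.

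A second possibility is that crowding compresses the difference. With rough doubling times of 30 to 48 hours, 2,500 cells would become about 15,000 to 40,000 by the end, so controls could approach confluence. However, a strong effect should already appear at 48 or 72 hours, and the planned time course will show any plateau.

Finally, miR-222 shares the miR-221 seed and may continue repressing common targets. This limits conclusions about the pair, but does not undermine a conclusion about the need for miR-221 itself.

The likeliest reading is therefore that miR-221 makes at most a modest contribution to growth in these lines, and that neither depends strongly on it for growth or survival over four days in this medium. The 10% represents slightly fewer cells or slightly lower metabolism, without evidence of appreciable apoptosis. Showing derepression of a miR-221 reporter or a target such as p27 would confirm effective inhibition and make that conclusion firm.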